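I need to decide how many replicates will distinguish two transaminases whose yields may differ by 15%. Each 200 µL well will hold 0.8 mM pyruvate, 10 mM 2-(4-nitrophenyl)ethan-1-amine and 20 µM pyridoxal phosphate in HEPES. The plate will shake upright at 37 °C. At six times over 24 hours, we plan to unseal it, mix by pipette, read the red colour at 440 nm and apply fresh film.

Cofactor loss is the usual fear in a day-long run, but the buffer is already supplemented with pyridoxal phosphate.

Before counting wells, I should ask whether the coloured substance is actually dissolved. Absorbance tracks amount when light passes through an even, transparent sample. Particles scatter, clump and settle, so equal amounts can give different readings. Replication shrinks random error, but won't repair a response that isn't proportional to product.

Here the deaminated donor reacts with unused donor to make a red precipitate. Pipetting gives me an opaque suspension, and I can't say how large its error is or which way it runs. Any solid on a discarded seal will also pull later readings down. I could miss a real 15% difference, or report one that only reflects clumping.

Fortunately, this particular solid collects on adhesive film as a transparent layer that can be quantified. So I'll seal once with optically clear PCR film, take a baseline, and shake film side down at 600 rpm and 37 °C, with the liquid touching the adhesive. At each time point I'll turn the plate upright, read through that same film at 440 nm, averaging nine positions per well, and invert it again. Pyruvate standards of 0.1–1.0 mM will get identical handling and about 24 hours to finish reacting. I'll start with quadruplicates and use their scatter, measured through the original seal, to decide whether I need more.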